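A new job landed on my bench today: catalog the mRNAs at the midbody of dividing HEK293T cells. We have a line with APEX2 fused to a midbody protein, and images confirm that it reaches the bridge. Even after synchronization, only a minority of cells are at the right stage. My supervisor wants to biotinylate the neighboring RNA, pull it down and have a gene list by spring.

The amount of RNA that APEX2 tags is limited by probe concentration at the customary 0.5 mM, a dose borrowed from protein work. A tiny, transient structure leaves me no yield to spare, so I want 5 mM biotin-aniline. The choice of probe matters here. Equally concentrated biotin-phenol would give a prettier protein blot while padding my list with off-target transcripts.

My cells will get half an hour in probe at 37°C, which should do little harm, then 10 seconds of 1 mM peroxide. After three quenching washes (10 mM ascorbate, 10 mM azide, 5 mM Trolox), I'll go straight to extraction, DNase and streptavidin capture.

I can't assume this dose is optimal. A qPCR pilot at 0.5 and 5 mM should show better recovery of a known midbody RNA, with no drop in its recovery relative to nuclear XIST, before I proceed.

I also need identically labeled cytosolic APEX2 cells, since omitting peroxide cannot distinguish residents from passing cytosolic RNA. I'll set the cutoff by ROC analysis of known positives and negatives, then check new hits by single-molecule FISH.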